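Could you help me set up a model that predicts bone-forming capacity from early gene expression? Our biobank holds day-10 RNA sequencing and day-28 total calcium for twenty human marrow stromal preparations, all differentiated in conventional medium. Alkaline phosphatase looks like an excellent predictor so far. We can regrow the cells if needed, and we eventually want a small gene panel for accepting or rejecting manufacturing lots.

Fix the training data before fitting anything. Conventional medium contains β-glycerophosphate, and your best predictor encodes the enzyme that frees its phosphate. Lots rich in that enzyme may simply dose themselves more heavily and collect more precipitate. Exposure also drifts with culture age and medium changes, altering the transcripts you would use as predictors.

1. Regrow the lots with that supplement replaced by 3 mM sodium phosphate, diluted 1:100 from a sterile 0.3 M stock at pH 7.4. Begin with a few and verify constant phosphate between feeds, because this approach has had mixed success elsewhere.
2. Collect RNA from these cultures and from induced partners lacking extra phosphate, to see which candidates respond to phosphate itself.
3. On day 28, rinse with Tris-buffered saline and extract in 1 M HCl for two days at 37 °C. Run colorimetric calcium and phosphate assays on the cleared extract.
4. Model both mineral amount and molar Ca/P. Don't label heavy deposits as successes when the ratio lies well beneath 1.63. Infrared spectra cannot reliably exclude such precipitation.

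Then test whether alkaline phosphatase still predicts the outcome.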